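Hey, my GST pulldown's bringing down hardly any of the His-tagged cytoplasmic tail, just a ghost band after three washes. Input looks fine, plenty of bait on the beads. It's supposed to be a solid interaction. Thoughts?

My first bet is that the complex is falling apart during the washes, since even a respectable micromolar interaction can dissociate in seconds. Try about 10 µg of bait with 5 to 10 µM tail for an hour at 4 °C, then three cold washes of under 30 seconds each, in 100 to 150 mM NaCl with 0.05% Tween 20. Run GST alone alongside.

To find where you're losing it, save the unbound fraction and every wash, and include one tube with bait in excess over tail. Depletion from that supernatant, followed by tail in the washes, points to dissociation. No depletion means binding is weak or absent.

In that case, check whether the reported interaction needs phosphorylation or another modification that E. coli won't supply, and whether your constructs cover the full binding sites. Next, consider a clipped tail or inactive bait. Intact mass will reveal clipping, a known binder will test the bait, and swapping the tags can relieve an obstructed site.

If you're judging by Coomassie, remember that a small tail stains far more weakly than a big GST fusion, even at 1:1. Use a Tricine gel with an input dilution series, and a 0.2 µm membrane if you blot.

If it still won't survive washing, measure supernatant depletion across a bait titration, or switch to fluorescence polarization or ITC.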